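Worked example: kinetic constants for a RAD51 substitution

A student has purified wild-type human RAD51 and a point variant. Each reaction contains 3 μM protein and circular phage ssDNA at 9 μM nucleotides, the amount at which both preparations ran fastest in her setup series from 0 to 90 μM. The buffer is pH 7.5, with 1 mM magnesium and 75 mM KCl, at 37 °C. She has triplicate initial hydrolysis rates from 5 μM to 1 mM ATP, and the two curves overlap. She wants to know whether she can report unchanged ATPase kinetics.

She can, after an ordinary Michaelis–Menten analysis.

Matching rates deserve suspicion when RAD51 has been assayed with a large excess of ssDNA. Wild-type activity rises to a peak near 3 nucleotides per protomer and then declines, and a variant need not decline in proportion. A nearly twofold deficit in turnover can disappear that way. The remedy is to titrate DNA for each protein and compare the peaks, with a shift toward more DNA suggesting impaired binding or assembly.

Here, 9 μM nucleotides divided by 3 μM protein gives 3 nucleotides per protomer, and both proteins ran fastest at that ratio. They are already being compared at a shared optimum, so no further titration is needed.

Fit each data set to v = kcat[E][ATP]/(Km + [ATP]), with [E] = 3 μM. Report kcat, Km and kcat/Km with confidence intervals. If these agree, the variant has no detectable change in steady-state ATPase kinetics under these conditions. Any claim about strand exchange requires its own assay.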